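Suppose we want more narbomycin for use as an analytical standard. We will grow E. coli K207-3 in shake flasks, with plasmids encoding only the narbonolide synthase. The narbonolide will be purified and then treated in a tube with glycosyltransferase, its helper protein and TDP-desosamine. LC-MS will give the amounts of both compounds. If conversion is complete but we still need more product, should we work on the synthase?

Yes. To see why, write the moles of narbomycin obtained as N = P × r × f. Here P is the moles of narbonolide made by the culture, r is the fraction recovered through handling, and f is the fraction glycosylated. Once f reaches one, only P and r can improve.

This reasoning needs more care when E. coli carries the desosamine pathway alongside the synthase. The sugar genes can then lower P about 30-fold while f stays at one. In that arrangement, you would compare molar output with an aglycone-only strain and answer a large deficit by deleting the host pathways that share the TDP-sugar precursor.

Here, however, the cells carry no desosamine genes. They have finished making the ring before it meets the sugar, so P already is the aglycone-only output. There is no loss from a sugar operon for host deletions to recover.

Calibrate each compound against its own standard, and estimate r by carrying a known amount through the workup. Then raise P by improving synthase expression and activity, scaling the tube reaction to match.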